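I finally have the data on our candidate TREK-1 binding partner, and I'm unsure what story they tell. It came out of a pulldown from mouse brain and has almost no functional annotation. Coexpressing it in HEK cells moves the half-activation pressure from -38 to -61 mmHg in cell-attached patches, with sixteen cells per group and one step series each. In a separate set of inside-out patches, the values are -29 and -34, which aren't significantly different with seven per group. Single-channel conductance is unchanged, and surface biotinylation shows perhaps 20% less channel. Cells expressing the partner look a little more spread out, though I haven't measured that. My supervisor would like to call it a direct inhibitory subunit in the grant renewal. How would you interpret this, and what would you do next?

I'd read this as an indirect effect on membrane mechanics, probably through the cytoskeleton. The shift falls from 23 mmHg to 5 on excision, and the extra spreading points the same way. Having 20% less surface channel should reduce maximal current without moving the midpoint.

A direct partner that washes off, or lost signalling such as phosphorylation, remains possible. Seven patches per group also can't establish that the effect disappears, so test the interaction between partner and configuration, with its confidence interval.

The most useful next experiment is to coexpress the partner with an unrelated stretch channel, such as Piezo1 or a sensitised MscL. A similar shift would argue for general mechanics, whereas none would support specificity. Then record TREK-1 in the same patches before and after excision, with matched pipettes and several step series, since repeated suction itself loosens the cortex. Add a group given 1 µM latrunculin A for about 15 minutes, and measure cell area with phalloidin. If the effect is specific and survives latrunculin, test the PKA and PKC site mutants, then purified partner on excised patches.

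For the renewal, I'd write "a TREK-1-associated protein that reduces mechanosensitivity in intact cells" and make direct versus cytoskeletal regulation the aim. A brain pulldown can recover whole complexes, so "direct inhibitory subunit" would be easy for a reviewer to challenge.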